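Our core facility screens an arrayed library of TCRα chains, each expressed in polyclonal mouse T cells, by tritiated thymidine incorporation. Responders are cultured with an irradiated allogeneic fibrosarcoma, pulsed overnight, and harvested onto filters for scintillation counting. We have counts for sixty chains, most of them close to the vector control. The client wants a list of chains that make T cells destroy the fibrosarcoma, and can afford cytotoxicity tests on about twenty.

Start from what produces a count. Thymidine enters newly made DNA, so a well scores only if recognition leads to replication. Destroying a target needs no DNA synthesis. It follows that selecting on these counts can exclude real killers, possibly around half, although the evidence for that size is slim and thymidine may detect weaker responses.

Recovering them requires a stimulator that bears the same MHC and is better at inducing division. Splenocytes fit, plausibly through better costimulation and a wider range of peptides. Set up parallel plates with growth-arrested fibrosarcoma and growth-arrested splenocytes of its haplotype, each with a responder-matched control. Score the plates separately by ANOVA with Tukey's correction, requiring counts above the chain's own backgrounds and above untransduced and vector-only responses.

Each stimulator can miss chains that the other finds, so the shortlist is the union of the two hit lists.

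Neither list proves killing. Incubate shortlisted cells with untreated fluorescent tumor at 2:1 for 24 hours, add propidium iodide, and divide dead targets by total targets. Report chains that significantly outperform control T cells and spare syngeneic tumor. Spend spare tests on double negatives to check for remaining losses.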